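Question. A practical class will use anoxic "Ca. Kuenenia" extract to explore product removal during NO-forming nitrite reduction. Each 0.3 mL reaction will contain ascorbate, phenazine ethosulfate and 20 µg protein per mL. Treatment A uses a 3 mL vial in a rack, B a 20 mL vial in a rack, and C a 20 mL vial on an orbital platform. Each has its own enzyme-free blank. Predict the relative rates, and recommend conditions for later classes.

Model answer. Chemical reduction of nitrite by ascorbate is the obvious concern, but each treatment's blank allows it to be subtracted.

The design treats two different interventions as increasing doses of the same thing. Giving a volatile product more room lowers the concentration left in solution at equilibrium. Agitation only hastens the approach to that equilibrium, and may disturb the system in other ways. The success of one therefore does not establish the value of the other.

B should exceed A, probably because more of the inhibitory NO ends up in the gas. It is tempting to place C higher still. However, turnover is only about 1 µM per minute, and NO should cross so shallow a layer in minutes without help. That argument suggests little gain. Observation, though limited, goes further: in this assay shaking lowers activity, for unknown reasons. C should therefore fall below B, and since the size of the loss is not established, it cannot be ranked against A. Students who regard C as the most thorough removal of product might wrongly conclude that removing NO slows the enzyme.

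Later classes should use B, with its large headspace and no shaking. They should start the reactions with 0.5 mM nitrite, leave them in the dark at 30 °C, and sample for two to four hours. The session needs to be that long because half an hour consumes only about 5% of the nitrite. The platform should become routine only if its blank-corrected rates prove higher than those of vials standing alongside.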